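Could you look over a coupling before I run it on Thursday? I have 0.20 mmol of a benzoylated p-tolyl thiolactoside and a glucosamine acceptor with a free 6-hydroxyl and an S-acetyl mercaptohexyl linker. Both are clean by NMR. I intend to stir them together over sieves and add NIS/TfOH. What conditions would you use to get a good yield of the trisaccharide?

Yields in these couplings arise from a promoter attacking the donor's sulfur, creating an electrophile that the alcohol captures. Your linker offers another sulfur, and with that thioester present during activation you may get almost no trisaccharide. Merely switching to p-TolSCl/AgOTf is unlikely to help. Let the donor consume the promoter first, which can bring the yield to roughly 70%.

1. Stir the donor alone with activated 4 Å sieves in 2 mL of dry dichloromethane for 30 minutes, then cool to −78 °C.
2. Add AgOTf (0.60 mmol) in 1:1 ether/dichloromethane. Five minutes later, add p-TolSCl (0.20 mmol), avoiding any excess.
3. Wait until TLC shows no donor, usually within ten minutes.
4. Only then run the acceptor (0.18 mmol) in dichloromethane slowly down the cold wall.
5. Warm to −20 °C over an hour. Once the acceptor is gone, quench with diisopropylethylamine and filter through Celite.

The evidence is narrow and attack on the thioester is inferred, so try a small portion first. Confirm the product mass and the S-acetyl singlet near 2.3 ppm.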